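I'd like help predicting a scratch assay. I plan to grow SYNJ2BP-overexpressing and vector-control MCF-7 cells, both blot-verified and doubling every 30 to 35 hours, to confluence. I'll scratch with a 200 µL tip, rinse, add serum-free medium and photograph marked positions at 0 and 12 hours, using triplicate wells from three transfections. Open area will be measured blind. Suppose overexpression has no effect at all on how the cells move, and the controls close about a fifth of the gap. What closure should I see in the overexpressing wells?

The final number is the fraction of the original open area that becomes covered, so the question is what can cover it besides migration. The tip removes a strip of cells, and the rinse carries off loose ones that might otherwise settle in the gap. The remaining cells can crawl inward, spread, divide or detach, and photographing marked positions compares each stretch of edge with itself. With movement identical, division is the main route by which SYNJ2BP could still alter coverage.

A doubling time of 30 to 35 hours allows roughly 27 to 32% more cells in 12 hours of unrestricted growth. Confluence and serum withdrawal will reduce that, although cells already committed to division will finish. Most daughters remain within the sheet, packing it more tightly without entering the gap. Only the difference between the two cultures matters, and their similar doubling times imply a difference in cell number of about 4% at most over this interval. Even if division supplied a generous quarter of the control closure, increasing that contribution by half would only move closure from 20% to about 22.5%. A substantial false effect would need a growth difference far beyond the one measured.

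Cells could also be lost from the edge through death or detachment, but MCF-7 cells tolerate 12 hours without serum well, and both cultures receive the same handling.

The overexpressing wells should therefore close about a fifth of the gap, leaving roughly 80% open, and be indistinguishable from the controls within ordinary scratch-to-scratch variation.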